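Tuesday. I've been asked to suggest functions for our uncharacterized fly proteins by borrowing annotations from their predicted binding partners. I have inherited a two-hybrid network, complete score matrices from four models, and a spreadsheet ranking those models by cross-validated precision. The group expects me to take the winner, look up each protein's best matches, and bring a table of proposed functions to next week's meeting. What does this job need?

It needs partners other than the protein itself, since a homodimer gives me no annotation to borrow. Self-interactions are much denser than other interactions, so the spreadsheet's winner could have earned its place on the diagonal, and bench confirmation would flatter it too. I'll first count self-pairs among each model's best predictions. Then I'll drop the diagonal and training pairs, delete homodimers from the held-out positives, refill the lists to equal length, and recalculate precision. Whichever model leads then supplies my annotations, with each protein barred from its own row. Homodimer accuracy gets its own column.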